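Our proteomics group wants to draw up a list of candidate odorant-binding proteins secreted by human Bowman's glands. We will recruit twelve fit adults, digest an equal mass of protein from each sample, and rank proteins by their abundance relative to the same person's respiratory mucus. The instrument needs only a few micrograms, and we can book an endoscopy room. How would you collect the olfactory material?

With a fixed protein input, everything from outside the tissue of interest displaces something from inside it. If that tissue is tucked away and discontinuous, even careful contact sampling can return mostly its surroundings, and the sample ends up resembling the control.

For you, a sponge in the olfactory cleft would probably be dominated by respiratory mucus. Gland proteins would show smaller contrasts, and the scarcer ones might never make your list.

I would start with head-down lavage. For the gland marker LCN15, it gives around ten times the enrichment of an endoscopically placed sponge, and its lower protein concentration hardly matters at your input. Ask volunteers to kneel, forehead to the floor, for one minute with 1 mL of 37°C saline in a nostril. Catch the drainage when they rise and snap-freeze it. Get the respiratory reference from a sponge left in the nostril for ten minutes.

The advantage rests on thin evidence for that one protein, so pilot lavage and cleft sponge on opposite sides. Choose by the enrichment of LCN15 and your candidates over the reference, giving no credit for total yield.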